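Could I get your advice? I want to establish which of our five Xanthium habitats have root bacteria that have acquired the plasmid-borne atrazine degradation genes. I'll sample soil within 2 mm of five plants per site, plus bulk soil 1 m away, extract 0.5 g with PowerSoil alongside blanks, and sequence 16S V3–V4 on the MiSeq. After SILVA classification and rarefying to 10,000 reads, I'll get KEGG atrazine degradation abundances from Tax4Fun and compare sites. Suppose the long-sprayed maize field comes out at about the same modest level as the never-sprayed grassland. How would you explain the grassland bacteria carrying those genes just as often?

Before explaining the similarity, I need to ask what produced that number. Tax4Fun matches 16S profiles to reference genomes and assigns your bacteria their sequenced relatives' genes. But atzA, atzB, atzC and trzN move on plasmids, so a strain that has acquired them can have exactly the same 16S sequence as one that hasn't. Even a hundredfold difference in carriage could go unseen, and acquisition is precisely what you want to measure.

Why a modest score everywhere, then? The KEGG atrazine pathway includes widespread downstream enzymes such as urease and allophanate hydrolase, so ordinary soil communities score without being able to attack atrazine. I could invoke spray drift into the grassland, but I would expect this result with or without it.

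So I wouldn't conclude that the grassland bacteria carry those genes just as often. This method can't tell, and the maize field may well have far more. I'd run qPCR for atzA, trzN, atzB and atzC on the same rhizosphere and bulk extracts, normalised to 16S copies, and confirm activity with atrazine degradation microcosms. Identifying the hosts and showing plasmid location would take sequenced isolates or host-linked metagenomics.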